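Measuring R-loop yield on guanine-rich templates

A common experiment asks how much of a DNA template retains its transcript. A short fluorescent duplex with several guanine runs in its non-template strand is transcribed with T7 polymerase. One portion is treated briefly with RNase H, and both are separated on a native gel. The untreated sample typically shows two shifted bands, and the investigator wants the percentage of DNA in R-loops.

These bands arise when an R-loop's displaced strand forms a G-quadruplex, either alone (faster) or with RNA (slower). The faster species can partly resist mild digestion, particularly when quadruplex loops are short, so counting only digestible signal penalises some sequences more than others. Instead, divide both bands' summed intensity by total DNA signal in the untreated lane and multiply by 100. Confirm that replacing GTP with ITP plus GMP eliminates both, that 7-deaza-GTP plus GMP eliminates only the slower, and that both run above a quadruplex-only marker. Because findings differ among laboratories, check resistance with a digestion time course.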